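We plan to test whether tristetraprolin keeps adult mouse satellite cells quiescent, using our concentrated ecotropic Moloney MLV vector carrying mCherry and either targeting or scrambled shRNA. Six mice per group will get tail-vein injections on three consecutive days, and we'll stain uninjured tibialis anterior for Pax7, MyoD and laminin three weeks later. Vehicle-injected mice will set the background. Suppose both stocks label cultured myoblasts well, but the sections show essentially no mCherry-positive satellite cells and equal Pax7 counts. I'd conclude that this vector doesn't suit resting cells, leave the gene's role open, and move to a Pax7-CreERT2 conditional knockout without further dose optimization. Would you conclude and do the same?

Moloney vectors earned their reputation in dividing cells, where the nuclear envelope breaks down at mitosis and lets the viral DNA reach the chromosomes. Cultured myoblasts provide that opening about once a day. Satellite cells in uninjured adult tibialis anterior rarely divide, so very few would provide it during three days of injections.

Could empty sections have another explanation? Dead stocks or a faulty reporter are excluded by the labeled myoblasts, and an ecotropic envelope is appropriate for mice. Poor passage from blood to the niche beneath the basal lamina remains possible, as does silencing over three weeks. The sections would not separate these from the need for mitosis, but solving either would leave that barrier standing. A higher dose would leave it standing too.

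What would equal Pax7 counts say about tristetraprolin? With no evidence that the shRNA reached the cells, they would say nothing, so the gene's role would indeed stay open. Injuring the muscle could permit transduction, but you would then be studying the return to quiescence after regeneration, which is a different question from its maintenance.

Is there, then, a likely outcome that justifies the injections? Even a few labeled satellite cells would be hard to use, because the vector would have selected those that were already cycling. MyoD staining in that minority could not tell you whether losing tristetraprolin wakes a resting cell. The result you describe is predictable now, and its most plausible alternative would also send you to another method.

Does the knockout share the limitation? Tamoxifen-activated CreERT2 enters intact nuclei, so it can delete the gene while the cells remain at rest. Recombination varies between floxed alleles, so confirm deletion in sorted satellite cells and extend tamoxifen dosing if it is poor. Compare against tamoxifen-treated Cre carriers without the floxed allele, since some drivers reduce Pax7 dosage themselves.

I would accept your interpretation and forgo dose optimization, but I would make the move earlier. Skip the tail-vein experiment and start the conditional knockout crosses now.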